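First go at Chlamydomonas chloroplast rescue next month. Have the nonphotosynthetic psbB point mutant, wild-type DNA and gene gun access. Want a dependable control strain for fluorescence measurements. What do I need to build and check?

You only need a plasmid carrying wild-type psbB sequence with about 1 kb either side of the mutation. Homologous recombination repairs the native gene, and photosynthesis provides the selection. Add aadA for spectinomycin selection only if your later strains will carry it too.

Grow the mutant to mid-log in TAP in very dim light, and spread a few times ten million cells per minimal plate. Bombard about six plates with DNA-coated gold, starting at 1,100 psi and roughly 1 µg per shot. Include no-DNA plates, since point mutants can revert. Test reversion now, and if it is appreciable, add a silent restriction site near the mutation to identify true transformants. Rest plates overnight in dim light, then move them to moderate light and expect colonies in two to four weeks. If none appear, check particle coating first.

Restreak several through three or four single-colony rounds, then sequence a PCR product to confirm the repair and loss of mutant copies. Keep three independent lines that grow like wild type on minimal medium.

For fluorescence, match medium, light and cell density, and dark-adapt for 15 to 20 minutes with shaking, because anoxia shifts cells into state 2. Expect Fv/Fm around 0.7, against near zero for a mutant lacking PSII. The mutant's parent is your best comparison, as laboratory wild types differ.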